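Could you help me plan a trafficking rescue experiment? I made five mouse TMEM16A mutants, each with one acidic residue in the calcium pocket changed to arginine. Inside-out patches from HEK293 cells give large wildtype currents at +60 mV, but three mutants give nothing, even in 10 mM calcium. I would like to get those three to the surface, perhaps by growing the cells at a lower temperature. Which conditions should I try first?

Pocket mutants can reach the surface yet ignore 10 mM calcium or strontium, because an ion's wildtype potency does not predict its mutant potency. Before attempting rescue, use the activator these mutations affect least. Cadmium is about 1,000-fold weaker than calcium on wildtype, but it can open such mutants without an introduced cysteine. After calcium, apply 10 mM CdCl₂ in chelator-free 140 mM NaCl and 10 mM HEPES, pH 7.2. A reversible current, absent from untransfected patches, means working channels are already there and calcium activation is impaired. Continued silence settles nothing.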